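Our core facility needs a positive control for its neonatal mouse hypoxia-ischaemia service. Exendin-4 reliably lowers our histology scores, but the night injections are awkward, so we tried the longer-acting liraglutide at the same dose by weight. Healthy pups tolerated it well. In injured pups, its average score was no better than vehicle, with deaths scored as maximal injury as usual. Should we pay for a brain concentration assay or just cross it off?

I would buy glucose strips before doing either. Sharing a receptor and a dose does not mean sharing side effects. Semaglutide, another long-acting agonist, can make injured pups hypoglycaemic for many hours and kill some at a dose where exendin-4 is fine. Because low glucose adds to brain injury, this probably hides its protection. The evidence is limited and may not extend to liraglutide, but your healthy pups cannot rule it out.

Sample injured animals on each drug and vehicle just before dosing, then 30 minutes, 2 hours and 24 hours afterwards. Also split your existing results into mortality and survivor scores, since a few maximum scores can erase an average benefit.

If liraglutide lowers glucose, give 2 mg/g orally, retest and top up as needed. Titrate the drug downwards on its own scale. Then compare vehicle, the starting dose and the reduced dose, all with and without supplementation, judging supplemented groups against supplemented vehicle. Check temperatures after return to the dam so that cooling isn't mistaken for direct protection.

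If glucose holds steady throughout, the exposure assay becomes a sensible purchase.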